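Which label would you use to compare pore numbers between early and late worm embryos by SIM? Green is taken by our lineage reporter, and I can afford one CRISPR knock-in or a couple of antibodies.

I'd use mAb414 with a highly cross-adsorbed anti-mouse Alexa Fluor 568 secondary. It works well in worms, is bright enough for SIM, and gives better resolution than far-red. It also avoids a weakness of red knock-ins: maternal protein in early embryos has had time to mature, while newly made protein in later ones may still be dark.

As a starting protocol:

- Freeze-crack embryos on polylysine slides, then fix in methanol at -20°C for 15 minutes.
- Block for 30 minutes in PBS with 0.1% Tween and 3% BSA.
- Incubate with mAb414 at about 1:500 overnight at 4°C, then secondary at 1:500 for two hours at room temperature, washing well after each.
- Add DAPI and mount in a non-hardening antifade under a #1.5H coverslip.

On the first slide, check that your reporter survives and that deep nuclei in late embryos stain evenly. If methanol dims the green too much, try a two-minute dip followed by formaldehyde, or add a green-labeled anti-GFP nanobody.

The knock-in is better if you need live imaging or late embryos stain poorly. I'd tag a scaffold nucleoporin such as NPP-19 with fast-maturing mScarlet-I3, then check brood size and embryonic viability in homozygotes.

With either label, image both stages on the same slide at similar depths, aiming for about ten embryos per stage in each of three preparations. Use fully expanded interphase nuclei and exclude cytoplasmic foci. Analyze germline cells separately, since their pores can cluster under P granules.

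Report both density and estimated pores per nucleus (density times surface area), because nuclei shrink greatly during development. SIM merges close neighbors, so if the surface looks crowded, check a few nuclei per stage by STED or expansion microscopy with the same primary.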